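Heating coated carbon nanotubes in oxygen is meant to measure their polymer coating by weight loss. Polyamine-coated tubes, however, probably burn along with the coating at temperatures that bare tubes survive. The polymer figure comes out high even after subtracting a bare-tube blank.

Microbiologists estimate how much protein bacteria inject into cells by digesting away whatever lies outside. Protein in engulfed bacteria survives too, possibly making cells that swallow more appear more heavily injected. Both methods credit one source with a shared total.

**Exercise**

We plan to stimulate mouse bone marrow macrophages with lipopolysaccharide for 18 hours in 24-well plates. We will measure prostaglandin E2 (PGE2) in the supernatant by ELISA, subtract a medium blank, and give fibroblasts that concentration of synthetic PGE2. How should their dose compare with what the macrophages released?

**Solution**

One signal is being converted wholly into one substance. Anything else that responds will inflate the answer, unless the blank contains it too. Here, related lipids released by the macrophages correspond to the burning tubes and engulfed protein, and fresh medium lacks them. The fibroblasts may therefore be overdosed.

A PGE2 ELISA can read notably high in these supernatants, probably by recognising other cyclooxygenase products. Laboratories' results are mixed, so check yours. Add 2–3 ng of deuterated PGE2-d4 per mL before extraction, and quantify by liquid chromatography with tandem mass spectrometry (LC-MS/MS), separating PGE2 from PGD2. Compare paired ELISA aliquots, and base the dose on the LC-MS/MS value.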